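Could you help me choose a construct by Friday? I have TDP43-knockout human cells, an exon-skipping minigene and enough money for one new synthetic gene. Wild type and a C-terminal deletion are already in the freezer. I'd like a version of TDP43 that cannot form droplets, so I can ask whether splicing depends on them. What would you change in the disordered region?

Change only its phenylalanines to serine. In cultured human cells, that blocks visible condensation while largely preserving splicing. Keep the helix, tyrosine and tryptophans. Stripping all the flanking aromatics severely impairs reporter skipping, at least partly because two tryptophans help splicing separately from droplet formation, so you would wrongly blame the missing droplets.

Compare the new protein with your two controls at matched expression, and run RT-PCR on endogenous targets beside the minigene. Expect a small minigene deficit and roughly normal endogenous skipping. Spend the money on the full-length phenylalanine mutant.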